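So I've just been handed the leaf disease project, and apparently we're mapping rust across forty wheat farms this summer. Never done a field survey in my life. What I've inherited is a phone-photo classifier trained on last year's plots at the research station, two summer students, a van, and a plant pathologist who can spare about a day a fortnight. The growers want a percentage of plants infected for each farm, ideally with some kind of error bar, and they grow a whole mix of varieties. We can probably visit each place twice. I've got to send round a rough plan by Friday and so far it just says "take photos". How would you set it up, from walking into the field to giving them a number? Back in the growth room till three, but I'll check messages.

I'd photograph randomly chosen plants and hand-score a subset to correct the classifier, which may struggle with new varieties and lighting.

1. Agree with the pathologist which rusts count and define infected, say any pustule on the top three leaves of one tagged stem. Tell growers it's a percentage of stems.
2. Spend the first pathologist day training the students and piloting on two farms.
3. Visit around flag leaf emergence and again at early grain fill. At three farms daily, each round takes about three weeks, so start with the earliest crops.
4. Preselect 20 random GPS points per farm, spread across fields and varieties by area. Take five stems at fixed spacings per point, however they look.
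5. Photograph the leaves shaded against plain card, logging point, variety and growth stage.
6. Hand-score one random stem per point, blind to the classifier. Have the pathologist audit these and doubtful cases. Do this at every farm and visit, because corrections based only on the station's error rates or the classifier's own scores can mistake a different-looking crop for more or less rust.
7. Correct each farm's classifier percentage by the average difference from hand scores, and bootstrap whole points for a 95% interval, since rust is patchy. Expect roughly ±10 to 20 percentage points at moderate infection.

If the pilot shows poor agreement, or hand-scoring is just as quick, score every stem by eye. Clean boots and change overalls between farms, and ask about recent spraying before entering.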